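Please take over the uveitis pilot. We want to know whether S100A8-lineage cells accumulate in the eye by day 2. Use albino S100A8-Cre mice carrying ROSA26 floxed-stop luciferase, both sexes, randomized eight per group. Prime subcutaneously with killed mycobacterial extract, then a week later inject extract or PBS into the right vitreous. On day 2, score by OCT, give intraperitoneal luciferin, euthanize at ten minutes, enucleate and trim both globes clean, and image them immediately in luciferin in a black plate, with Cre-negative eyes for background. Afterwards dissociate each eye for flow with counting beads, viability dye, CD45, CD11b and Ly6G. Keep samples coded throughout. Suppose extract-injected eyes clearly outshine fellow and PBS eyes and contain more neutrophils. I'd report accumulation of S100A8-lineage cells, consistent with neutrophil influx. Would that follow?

Light from these eyes requires living cells that have expressed Cre, or descend from cells that did, together with luciferin, oxygen and ATP. Because luciferase is driven from ROSA26 after recombination, stronger S100A8 transcription in already labelled cells should not make them brighter. Some monocytes or resident cells could be labelled too, including cells that newly switch on S100A8, but your wording does not assign every photon to a neutrophil.

The most serious alternative is substrate access. Inflammation opens the blood-ocular barriers, so more injected luciferin could reach an inflamed eye and brighten it without any additional cells. Imaging in luciferin should narrow that difference, although it may not fully equalize delivery inside an intact globe. What answers the concern is the flow cytometry. If leakage were the whole explanation, bead-calibrated neutrophil numbers would be similar between groups, whereas your supposed result has them rising by a measurement independent of luciferin.

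Labelled cells in the conjunctiva or around the needle wound could also contribute, but trimming removes most external tissue, and the PBS eyes share both the injury and the systemic priming. Blood remaining in dilated vessels could add some neutrophils to both readouts. However, that volume is small, fellow eyes reflect any general neutrophilia, and OCT will show whether cells have entered the aqueous or vitreous. Albino animals avoid absorption by melanin, while haze or oxygen depletion after death would tend to dim the inflamed eyes. Spontaneous light from the oxidative burst should be far below a clear luciferase signal, so Cre-negative eyes are a reasonable background.

Yes, your reading would follow, and I would go ahead as planned. Brightness may not scale exactly with cell number, but you are not claiming that it does, and neutrophils are the main population this driver labels. With brighter globes and higher absolute neutrophil counts in the same eyes, I am quite confident that there is little risk in reporting accumulation of S100A8-lineage cells, consistent with neutrophil influx.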